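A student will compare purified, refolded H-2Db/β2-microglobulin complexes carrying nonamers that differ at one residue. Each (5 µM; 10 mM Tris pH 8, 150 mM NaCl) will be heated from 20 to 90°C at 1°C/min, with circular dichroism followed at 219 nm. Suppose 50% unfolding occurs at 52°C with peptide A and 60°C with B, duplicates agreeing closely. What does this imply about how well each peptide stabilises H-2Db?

Circular dichroism at 219 nm follows the loss of secondary structure on heating. In a class I complex, the heavy chain's binding groove depends on the peptide to stay folded, so the main transition reflects peptide loss coupled to heavy chain unfolding. A peptide that holds the complex together better moves that transition to a higher temperature.

Because the complex has three components, its midpoint could depend on concentration, with more protein favouring reassociation. To distort this comparison, however, the samples would need to differ substantially in concentration, and both are at 5 µM. An ordinary error of 10 to 20% would shift the midpoint by roughly a degree at most, far short of the observed 8°C. The buffer and heating rate are also shared, and the close duplicates indicate little variation between runs. These melts are generally irreversible, so the midpoints are apparent melting temperatures, well suited to ranking complexes under matched conditions.

Peptide B therefore stabilises H-2Db substantially better than peptide A, raising the melting temperature from 52°C to 60°C through a change at a single residue.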